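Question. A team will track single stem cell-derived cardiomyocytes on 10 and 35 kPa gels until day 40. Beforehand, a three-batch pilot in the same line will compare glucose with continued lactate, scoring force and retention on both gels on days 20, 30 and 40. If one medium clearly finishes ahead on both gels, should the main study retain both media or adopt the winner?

Model answer. Pilots mislead when they stop before a ranking reverses. Glucose-fed cardiomyocytes, for instance, can look better at day 20 but weaken and die before lactate-fed ones, especially on stiff gels. Results elsewhere conflict, so this needs checking locally.

That error requires extrapolation beyond the pilot, and there is none here. The pilot covers the study's line, duration and stiffnesses, and so is itself the check. Adopt the winner. If that is lactate, keep cells in it from purification through day 40, feeding every two days without any glucose interval.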